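Reading hastily, I would take drug-arrested Leishmania that exclude a death stain for parasites ready to regrow. After some treatments, most such cultures don't. An intact membrane says little about division, and nobody knows why lines differ in recovery.

Juvenile liver flukes mislead about killing. A drug can stop all movement while their membranes and enzymes stay intact for days, so counting still animals exaggerates its success. Both assays stop short of the event being claimed.

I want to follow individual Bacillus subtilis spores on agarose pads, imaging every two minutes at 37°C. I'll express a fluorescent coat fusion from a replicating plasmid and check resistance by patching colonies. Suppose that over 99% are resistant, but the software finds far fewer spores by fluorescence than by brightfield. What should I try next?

My patch plate would be the death stain over again: it establishes that the marker is there, while I need protein made, matured and fixed to the coat. I would overestimate my trackable spores, and might waste weeks tightening selection.

Exosporium fusions on plasmids leave dark spores even at that retention, perhaps because copies are shared unequally. Single chromosomal copies are fainter but label over 90%. That comes from one species and another layer, so for my coat protein it is only a suspicion. I'll integrate at amyE, keeping the native promoter and ribosome binding site, then pick 300 spores per strain in brightfield and score them against untagged ones. If the plasmid is responsible, the integrant should label more consistently.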